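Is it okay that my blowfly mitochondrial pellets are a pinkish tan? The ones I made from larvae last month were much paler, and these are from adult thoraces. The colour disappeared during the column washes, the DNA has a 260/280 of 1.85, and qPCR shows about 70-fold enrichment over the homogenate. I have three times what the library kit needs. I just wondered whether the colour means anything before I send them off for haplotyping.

Yes, pinkish tan is normal for adult blowfly thorax mitochondria. Flight muscle is exceptionally rich in cytochromes, whose haem groups colour the pellet, whereas larval preparations contain less and look paler. Those proteins and pigments are removed during DNA purification, so the colour should disappear in the washes.

Your purity, enrichment and yield are all good for haplotyping. Send them off, and keep the spare DNA at −20°C in case a library needs repeating.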